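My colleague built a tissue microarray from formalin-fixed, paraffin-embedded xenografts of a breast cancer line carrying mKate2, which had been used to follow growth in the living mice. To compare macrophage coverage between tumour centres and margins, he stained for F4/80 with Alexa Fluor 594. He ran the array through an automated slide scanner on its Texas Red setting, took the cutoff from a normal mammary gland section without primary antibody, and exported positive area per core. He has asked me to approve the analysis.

I cannot approve it yet, because the scanner may be counting cancer cells as macrophages. Routine histology does not reliably extinguish mKate2, and the protein needs no antibody to be seen. Its excitation and emission peaks, about 588 and 633 nm, are close enough to the dye's that this setting records both. Normal gland contains no reporter and cannot reveal the problem. Cores packed with tumour cells could read several times too high, creating a regional difference unrelated to macrophages.

He should dewax a spare array section, apply only DAPI, and scan every channel. Alongside it, he should scan an identically processed tumour from the unlabelled parental line with the same settings. Filled red cell bodies confined to the labelled tumours would indicate surviving protein. The evidence for survival is qualitative and comes from mouse airway, so his tumours need their own test.

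If they glow, he should repeat F4/80 on a new section with Alexa Fluor 647 and verify that the DAPI-only array gives almost no area in that channel. Masking the cancer cells would risk erasing the macrophages between them.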